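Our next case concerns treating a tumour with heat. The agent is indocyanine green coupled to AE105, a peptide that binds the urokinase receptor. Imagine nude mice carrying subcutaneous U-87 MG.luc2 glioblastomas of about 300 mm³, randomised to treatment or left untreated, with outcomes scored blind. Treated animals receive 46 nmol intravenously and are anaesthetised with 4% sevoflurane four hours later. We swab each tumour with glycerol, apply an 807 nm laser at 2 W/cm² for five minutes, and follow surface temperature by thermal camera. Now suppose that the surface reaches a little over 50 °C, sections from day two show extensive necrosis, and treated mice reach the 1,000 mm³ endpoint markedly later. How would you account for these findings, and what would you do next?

We would attribute the findings to photothermal ablation: dye in the tumour converts light into heat, killing much of the tissue and delaying regrowth. Next we would test whether AE105 improves delivery.

Indocyanine green absorbs strongly near 807 nm, and a few minutes around 50 °C is enough to denature proteins and damage vessels, which fits the necrosis on day two. Surviving cells, probably at the deep margin, account for the eventual regrowth.

Could the laser have done this alone? Water and haemoglobin absorb weakly at this wavelength, and these tumours are unpigmented. As a rough estimate, we would expect dye-free tissue to reach the low forties. Thermal injury roughly doubles with each degree above 43 °C, so five minutes of such warming falls far short of the dose seen here.

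We would now compare the conjugate with free dye and a non-binding peptide conjugate, using saline plus laser as the heating baseline. Greater uptake, heating and growth delay with AE105 would show that receptor binding contributes.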